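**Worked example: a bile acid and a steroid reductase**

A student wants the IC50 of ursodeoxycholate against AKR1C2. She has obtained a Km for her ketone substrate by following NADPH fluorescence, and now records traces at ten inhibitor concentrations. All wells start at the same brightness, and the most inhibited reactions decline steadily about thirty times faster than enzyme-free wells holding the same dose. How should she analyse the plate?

She should use the fluorescence slopes. These become unreliable when turnover is slow and an inhibitor dims NADPH, so that blanks can outrun reactions and the product must be measured by chromatography and mass spectrometry. Here brightness is unaffected by dose, and even the slowest reaction far exceeds its blank.

She therefore subtracts each matched blank slope, divides by the net uninhibited slope and multiplies by 100. Fitting activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor, gives her answer. No further assay is needed.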